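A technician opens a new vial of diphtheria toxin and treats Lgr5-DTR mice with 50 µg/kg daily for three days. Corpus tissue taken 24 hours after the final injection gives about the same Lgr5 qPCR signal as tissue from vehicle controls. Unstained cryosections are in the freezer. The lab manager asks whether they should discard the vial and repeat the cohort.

**1. What would be wrong with declaring the injections a failure?**

It could waste a well-ablated cohort. Surviving gland and isthmus cells appear to raise Lgr5 as stromal Rspo3 increases, enough to hide even near-total chief cell loss. Neither qPCR nor in situ detection of Lgr5 can therefore settle the question.

**2. Which measurement should decide?**

Use the cryosections for gastric intrinsic factor (GIF) immunofluorescence, adding GSII and Ki67. Score vertical glands at equivalent corpus positions, noting GIF+GSII+ cells separately because they may be regenerating. For every mouse, divide GIF+ cells per gland by the vehicle average and subtract from one. Near-complete basal loss with intact controls indicates success, with 80–90% serving as a provisional threshold to pilot. Preserved GIF+ bases suggest failure.

**3. How can the technician check that interpretation?**

Histology should show that chief cells are physically absent. Neighboring Ki67 and Rspo3 mRNA should rise, while Gif mRNA falls. The masking effect has modest support and is not seen uniformly across labs, so the technician should compare Lgr5 with GIF counts over a short time course.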